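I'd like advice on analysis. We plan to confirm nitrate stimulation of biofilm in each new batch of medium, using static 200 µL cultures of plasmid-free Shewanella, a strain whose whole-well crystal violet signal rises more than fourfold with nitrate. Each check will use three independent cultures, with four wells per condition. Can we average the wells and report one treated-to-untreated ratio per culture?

You are merging regions, which can conceal a response if it is small beside an unchanging background. That is probably why a drug's slight addition of carbon monoxide goes undetected among a mouse's natural stores. In these plates, the equivalent trouble arises when an empty plasmid enlarges the air–liquid ring and masks a twofold effect originating on the bottom.

Your strain has no plasmid, though, and its fourfold response already includes whatever ring it makes. An effect that large is well within reach of whole-well readings.

Use the ordinary analysis. Dissolve all the stain together, read at 590 nm and subtract the blanks. Average the four wells in each condition, divide treated by untreated, and report the three ratios with their spread for each batch.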